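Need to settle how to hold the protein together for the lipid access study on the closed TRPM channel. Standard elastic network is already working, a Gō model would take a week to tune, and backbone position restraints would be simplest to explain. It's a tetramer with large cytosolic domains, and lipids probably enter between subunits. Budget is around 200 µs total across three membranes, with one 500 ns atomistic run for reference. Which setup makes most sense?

I'd keep the elastic network, with bonds only within each subunit. That preserves the folds while letting the interfaces breathe, whereas springs between subunits could hold your entry route shut.

1. Start with 700 kJ/mol/nm² and a 0.9 nm cutoff. Check that no bonds span the suspected portal, including those between domains of the same chain.
2. Run a 2 µs pilot and compare portal widths, gate radius, cavity hydration and fluctuations with your atomistic reference, remembering that 500 ns only tests fast motions. If the cytosolic domains drift apart, add a few intersubunit bonds there alone.
3. Spend 150 µs on five independently built 10 µs replicas per membrane. Count entries and exits at all four portals, but calculate errors across replicas.
4. Use the remainder in one membrane, split between a softer network of about 500 kJ/mol/nm² and a backbone-restrained control. Similar results would suggest that your conclusion doesn't hinge on restraint stiffness.

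A network may keep a closed cavity artificially wet, altering both lipid entry and the differences between membranes. If yours dries only atomistically, change step 3 to three wet and three dry 8 µs replicas per membrane, reported separately. For the dry runs, remove cavity water and exclude it with a repulsive flat-bottomed restraint.

Position restraints are the better main setup if you only want to know whether lipids can enter the exact deposited conformation, or if the closed gate won't hold its shape. A Gō model earns its week if the atomistic portals open in ways that even the softer network suppresses, though one short reference gives you little to tune against.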